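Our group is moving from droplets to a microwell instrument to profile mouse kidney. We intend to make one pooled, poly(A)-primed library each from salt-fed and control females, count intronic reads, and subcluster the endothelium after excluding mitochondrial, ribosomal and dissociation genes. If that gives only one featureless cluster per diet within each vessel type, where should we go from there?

Changing instruments leaves you with one preparation per treatment. Whatever a preparation miscounts, it tends to miscount in all its cells, so those paired clusters could reflect your libraries and exaggerate the effect of salt.

In mouse droplet data, the unremarkable-looking Cmss1 and Cdk8 can increase library-wide and skew subclusters, which earns them a place among the exclusions with Gm42418 and Malat1. For microwells that is only a suspicion, and the genes may differ.

Check by comparing the libraries within tubular, immune, stromal and endothelial cells. Look for these four, and any others, moving more than twofold the same way in all. Leave coherent pathways alone, since salt acts systemically. Withhold the four and any unrelated hits from the variable features, rerun PCA, and see whether the pairs merge. Confirm any remaining split with replicate libraries.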